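A hasty reader, seeing few genes in an RNA assembly from SOAPdenovo-Trans, blames shallow sequencing. The fault may instead be light read trimming, which suits rival programs but probably leaves errors that this one tolerates badly.

Low output from a new RNA-making enzyme misleads in the same way. Some such enzymes prefer mild acidity, and look unproductive only because they are tested in the standard enzyme's alkaline buffer. A borrowed condition makes a capable candidate seem deficient.

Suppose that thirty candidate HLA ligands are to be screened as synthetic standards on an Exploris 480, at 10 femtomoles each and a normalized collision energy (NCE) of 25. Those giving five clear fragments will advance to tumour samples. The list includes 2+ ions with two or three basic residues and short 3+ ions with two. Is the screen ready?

The energy is the borrowed condition, and the 3+ ions correspond to the sensitive program or the acid-loving enzyme. Probably because one proton lacks a basic side chain, they tend to fragment excessively, so detectable ligands could be struck off.

The screen needs a tuning step first. Flag every precursor whose charge exceeds its total of arginine, lysine and histidine. Its optimum can lie in the mid-teens, half the default of 30 and possibly ten below its next lower charge state. The five-fragment rule does not hold that optimum in the twenties. Starting with flagged ions, sweep from 4 to 42 in steps of 2, since beginning at 20 can miss the peak, and screen each where its fifth-ranked fragment is strongest.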